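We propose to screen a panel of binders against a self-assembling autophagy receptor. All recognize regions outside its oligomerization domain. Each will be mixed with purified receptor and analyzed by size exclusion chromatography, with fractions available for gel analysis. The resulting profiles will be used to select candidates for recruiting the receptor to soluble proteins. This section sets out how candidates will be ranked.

Binding can make a self-assembling protein elute later by breaking it apart, even from a distant epitope. This is established for one UBA nanobody against human p62, so we will check each candidate instead of scoring only early peaks.

All fractions will go on gels, with receptor alone, binder alone and an assembly-defective mutant as references. Once precipitation and proteolysis are excluded, later elution of intact receptor will count as disruption. Because disruption probably compromises soluble cargo clearance, binders that accompany large assemblies and spare ubiquitin binding will enter cell testing first.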